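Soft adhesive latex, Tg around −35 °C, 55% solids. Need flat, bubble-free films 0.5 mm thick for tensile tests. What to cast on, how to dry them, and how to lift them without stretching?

Cast on silicone release liner, dry slowly at room temperature, and handle the film cold and supported until it is in the grips.

1. Tape the liner to levelled glass and clamp on a silicone rubber frame about 2 mm deep. Use polyester liner, because paper cockles. If the latex pulls back from the surface, try FEP or PTFE sheet, although release is usually harder.
2. Filter the latex through roughly 100 µm mesh and stand it covered overnight to lose air. Avoid strong vacuum, which foams and skins it.
3. Pour about 0.95 g per 10 cm², giving a wet depth just under 1 mm. Guide it into the corners and remove bubbles with a pipette.
4. Dry under a loose cover for about a week, ideally at 70 to 80% RH for the first two days, because an early skin traps water and wrinkles.
5. Once the film is uniformly clear, give it 24 to 48 hours at 40 to 50 °C, to constant mass. Heating while it is milky invites blisters.
6. Roll a second liner on top and punch dumbbells through the sandwich with a sharp die, avoiding the rim. Measure thickness through the liners and subtract theirs.
7. Chill the specimens in a sealed bag. A freezer helps, but at −20 °C the polymer is still rubbery, so use a metal plate over dry ice for stubborn ones, taking care because they turn brittle. Peel one liner back while keeping the specimen flat.
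8. Stick the ends to a card window frame, then peel the other liner. Condition for 24 hours at 23 °C and 50% RH, lying on loose liner, and cut the card's sides after clamping.

If thick casts keep bubbling or cratering, roll together several thin dried films and anneal overnight at 50 °C. This works best with little crosslinking. Either way, two ink dots measured before and after transfer will reveal any stretching.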